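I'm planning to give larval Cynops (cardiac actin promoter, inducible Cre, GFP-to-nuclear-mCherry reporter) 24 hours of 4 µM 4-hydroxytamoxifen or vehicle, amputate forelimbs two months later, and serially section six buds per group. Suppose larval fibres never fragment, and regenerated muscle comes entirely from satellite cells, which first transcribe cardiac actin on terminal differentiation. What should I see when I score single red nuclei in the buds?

Let's draw two moments, the drug pulse and the amputation, and ask which cells can turn red at each. During the pulse, Cre is present in muscle fibres and in cells already differentiating terminally. Those nuclei end up in fibres, which we're supposing never fragment. Could the promoter also label satellite cells, whose descendants would then imitate dedifferentiated muscle? That would need Cre expression while they can still divide, and we've stipulated that cardiac actin comes on only afterwards. Stray expression from a transgene insertion site is possible, but we have no particular reason to expect it.

Next we ask what differs between treated and vehicle animals besides labelled fibres. Satellite cell descendants will eventually make Cre as they differentiate in the regenerate. Any drug-independent recombination should appear in both groups, but recombination from leftover hydroxytamoxifen would appear only in treated animals, so the vehicle wouldn't cancel it. For that to matter, an active dose would have to survive two months in a small, growing larva kept in clean water. That is unlikely, and an early bud has few differentiating cells anyway.

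The treated animals also have many red nuclei in their stump fibres, and a section grazing a fibre tip could make one look solitary. This wouldn't cancel either, but it is confined to the stump boundary, and our serial sections let us trace such a nucleus back into its fibre.

So we should see essentially no single red nuclei in the buds of either group. Treated animals should have red nuclei in stump fibres, confirming that induction worked, while vehicle stumps should have few or none. The bud cells will remain unrecombined, green wherever the reporter is expressed, and new muscle should be largely free of red nuclei except where it joins old labelled fibres.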